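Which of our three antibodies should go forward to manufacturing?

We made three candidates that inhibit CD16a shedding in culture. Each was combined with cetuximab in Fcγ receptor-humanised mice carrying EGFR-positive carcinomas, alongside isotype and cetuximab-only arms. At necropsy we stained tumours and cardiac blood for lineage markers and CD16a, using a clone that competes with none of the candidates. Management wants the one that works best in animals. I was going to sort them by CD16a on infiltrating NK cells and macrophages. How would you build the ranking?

Best answer: Rank them on circulating NK cells. Your proposed sort could put a working antibody last, because infiltrating cells can carry less CD16a even when the combination inhibits growth. Altered receptor production or uptake is the likely, though unproven, reason.

Take the CD16a-positive percentage of live CD45⁺CD3⁻NK1.1⁺ blood singlets in each animal. Check that the cetuximab-only mean falls below the isotype mean, since otherwise there is nothing to rescue. Score each candidate as its combination mean minus the cetuximab-only mean, with a confidence interval, and weigh that alongside tumour growth.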